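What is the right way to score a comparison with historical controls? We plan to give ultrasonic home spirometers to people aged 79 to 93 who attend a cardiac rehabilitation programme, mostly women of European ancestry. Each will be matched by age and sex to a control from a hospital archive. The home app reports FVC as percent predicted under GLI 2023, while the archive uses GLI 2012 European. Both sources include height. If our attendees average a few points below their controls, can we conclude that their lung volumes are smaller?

**Best answer:** Each percentage arises when software divides a measured volume by a prediction for that person's age, sex and height. Your two sources divide by different predictions, so identical lungs get different scores, whichever spirometer is used.

You might expect the pooled GLI 2023 to favour people of European ancestry. In the oldest adults it does the reverse. At average height, its predicted FVC exceeds that of all four GLI 2012 groups after about 78 in women and 91 in men, and sooner in taller people. Your women past that point will score lower for the same volume. GLI 2023 also predicts a relative annual decline about a quarter to a third slower over ages 65 to 95, so one correction will not suit every pair.

This is possible because GLI 2023 is a refitted regression, which need not stay within the range of the groups. Whether its age curve reflects a changing ancestry mix, sparse data or an overstated decline in GLI 2012 is unsettled.

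1. Calculate both predictions for every attendee and control, using exact age, sex and height.
2. Test your code on a woman of 163 cm. Her GLI 2023 prediction should overtake the European one near 78.
3. Compare the predicted volumes, and compare annual change as 100 × (next year's prediction − this year's prediction) / this year's prediction.
4. Convert the controls using new percent predicted = old percent predicted × old prediction / new prediction.
5. Score everyone again with GLI 2012 Other, the average of the four group predictions. It needs no ancestry assignment and keeps the 2012 age trajectory.

Other is not established as more accurate, and using it alone departs from the ATS/ERS recommendation. Set aside the mixed comparison, and report the matched difference twice, once with everyone on GLI 2023 and once with everyone on Other.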